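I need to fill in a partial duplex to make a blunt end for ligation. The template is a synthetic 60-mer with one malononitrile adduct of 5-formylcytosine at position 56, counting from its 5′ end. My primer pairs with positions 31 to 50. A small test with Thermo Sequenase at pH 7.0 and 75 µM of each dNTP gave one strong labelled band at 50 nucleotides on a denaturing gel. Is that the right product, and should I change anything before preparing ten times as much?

That is the expected length, and you can scale up with equal dNTPs. Your primer's 3′ end sits opposite position 31, and the polymerase travels towards position 1. It adds 30 nucleotides to a 20-nucleotide primer, giving the 50-mer you saw.

This enzyme and pH do cause trouble when the adduct lies in the stretch being copied. Inserting A opposite it leads to a pause, which is eased by lowering dATP and raising dGTP. Position 56, however, is in the template's 3′ overhang, behind the primer. The polymerase never inserts anything opposite it, so there is no reason to bias the mix.

Multiply the volume and every component by ten, keeping the concentrations, temperature and time the same. Divide the mixture among several tubes if your block needs smaller volumes. Run an aliquot beside the test product to confirm complete extension, then purify the duplex by a method suited to short DNA. Taq-family enzymes can add an untemplated A, so check for that extra base as you normally would before blunt ligation.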